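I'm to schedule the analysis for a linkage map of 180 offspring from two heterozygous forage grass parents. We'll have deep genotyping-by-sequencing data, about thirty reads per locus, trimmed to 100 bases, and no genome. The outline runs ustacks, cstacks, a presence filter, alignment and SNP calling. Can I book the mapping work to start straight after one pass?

Undercalling heterozygotes for lack of reads would normally bother me, but thirty is well above the eight or so needed. What gives me pause is that everything depends on one consolidation step whose omissions I'd never see. Later stages can only examine what they are handed, so they finish normally even when much is gone.

Here that step is cstacks, which can shed most shared tags, especially deep ones. Error buildup may be responsible, though that's unproven. I could end up with a sparse map and blame the cross.

I'll schedule a comparison first. I'll pool the sample-labelled consensus sequences, rerun ustacks with `-m 1 -M 2 -N 4`, and keep tags found in at least 90 offspring. These should include nearly all that cstacks retains. Since my map needs heterozygous sites, I can't have alleles sitting in the reference as separate loci and hiding them. Mapping starts only after I've collapsed tags at 98% identity or higher with blastn, aligned to that reference and called SNPs.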